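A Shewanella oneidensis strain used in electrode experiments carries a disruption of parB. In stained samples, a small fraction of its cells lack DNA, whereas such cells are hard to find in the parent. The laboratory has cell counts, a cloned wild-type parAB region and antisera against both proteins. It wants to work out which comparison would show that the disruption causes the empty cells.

The anucleate fraction depends on locus structure L, genetic background B and culture conditions C, so write it as f(L, B, C). Hold medium and growth phase fixed, and C drops out.

The parent gives f(native, B0), and the mutant gives f(disrupted, B1), where B1 may contain unnoticed mutations. An integrant gives f(duplicated, B1). It still differs from the parent in two arguments, so a persistent defect cannot be assigned to either.

A normal blot does not make "duplicated" equal "native", because it averages over cells and time. Indeed, P. aeruginosa parB integrants can have ordinary-looking ParA and ParB levels with faulty segregation and motility. That evidence is narrow, and Shewanella may be more tolerant.

The informative quantity is therefore f(native, B1). Obtain it by completing allelic exchange with sacB counterselection, then confirming by PCR and sequencing that vector, duplication and disruption are absent. Count all four strains, scoring at least 5,000 cells each. Zero events then bounds f below about 3/5,000, or 0.06%, with 95% confidence. Parental behavior implicates the replaced region, while a persistent defect points to B1.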